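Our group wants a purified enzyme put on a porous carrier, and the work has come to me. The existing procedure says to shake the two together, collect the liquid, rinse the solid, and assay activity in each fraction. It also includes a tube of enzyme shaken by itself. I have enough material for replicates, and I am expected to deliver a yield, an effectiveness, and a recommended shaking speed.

Both numbers depend on knowing how much enzyme binds, and activity alone cannot tell me that. A shaken carrier can inactivate enzyme that remains in solution, even if the tube without carrier stays fully active. Counting that loss as binding could roughly double my yield and halve my effectiveness, especially if uptake is low. That estimate rests on little evidence, so I need to measure the effect here. Protein will be the basis of both calculations.

First, I will confirm that the preparation is nearly pure. In a crude mixture, selective binding would prevent total protein from tracking my enzyme.

Second, I will measure total protein, P₀, and total activity, A₀, before loading. Afterward, I will measure P₁ and A₁ in the supernatant plus all rinses. My protein blank will be buffer shaken with carrier. I must also look for precipitate, since it would be scored as bound.

Third, I will assay the rinsed carrier under the same conditions to obtain its total activity, A_obs.

Fourth, I will compare a₀ = A₀/P₀ with a₁ = A₁/P₁. Binding removes protein and activity in proportion, so these should match. If a₁ is lower by more than my replicate error, dissolved enzyme has been inactivated. I might suspect denaturation at the solid–liquid interface, but that explanation is unproven.

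Fifth, I will calculate yield as (P₀ − P₁)/P₀ and effectiveness as A_obs/[(P₀ − P₁) × a₀]. I will list (A₀ − A₁)/A₀ only as an apparent yield. The shortcut A_obs/(A₀ − A₁) is valid only if specific activity has held constant.

Finally, if specific activity falls, I will repeat the loading at a lower speed. My recommendation will also take account of activity per gram of carrier, because the speed that best preserves unbound enzyme may not make the most active catalyst.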